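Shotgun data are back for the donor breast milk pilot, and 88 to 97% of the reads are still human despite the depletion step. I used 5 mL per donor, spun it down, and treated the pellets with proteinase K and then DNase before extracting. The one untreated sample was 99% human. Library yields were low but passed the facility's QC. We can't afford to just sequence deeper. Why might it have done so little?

Most likely, the DNase never reached much of the human DNA. Proteinase K alone does not reliably open cells, so add selective lysis first. Try 0.1% saponin for 10 minutes at room temperature, then a brief water shock, wash, and digest with Benzonase or DNase in its recommended buffer for 30 minutes at 37 °C.

The DNase may also have been disabled by leftover proteinase K or hindered by fat and casein. Omit or wash out the protease, remove the cream, and wash the pellet twice. Keep EDTA out of the digest.

Third, there may be very few intact bacteria, particularly if the milk was frozen or pasteurised, which exposes their DNA to digestion too. Use fresh, unpasteurised milk where possible. If your untreated sample is representative, you already gained three to twelvefold, but reaching 50% human requires removing about 99% of host DNA without bacterial loss.

Before sequencing again, split one milk into untreated, current and saponin preparations, and run human and 16S qPCR. Persistent human signal means poor depletion, while falling 16S means bacterial DNA loss. Include a blank, since some nonhuman reads may be contaminants.

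If saponin disappoints, try MolYsis. For pasteurised milk, I would use 16S sequencing without depletion.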